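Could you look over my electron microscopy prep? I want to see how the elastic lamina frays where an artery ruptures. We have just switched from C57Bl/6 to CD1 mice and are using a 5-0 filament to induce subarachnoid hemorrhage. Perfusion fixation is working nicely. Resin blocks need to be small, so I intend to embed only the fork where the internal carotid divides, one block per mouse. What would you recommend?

Start collecting at the carotid canal, cutting flush with its inner opening, and embed ordered pieces through the proximal anterior and middle cerebral arteries. In C57Bl/6 mice, filaments usually seem to pierce the proximal intracranial internal carotid, which bends sharply. CD1 arteries bend less, but your fork alone could still miss about half the tears. Sites differ between animals and probably with strain or filament size. Evidence is thin, so first perforate freshly euthanized CD1 pilots, leave the filament in place, and trace its exit from the canal.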